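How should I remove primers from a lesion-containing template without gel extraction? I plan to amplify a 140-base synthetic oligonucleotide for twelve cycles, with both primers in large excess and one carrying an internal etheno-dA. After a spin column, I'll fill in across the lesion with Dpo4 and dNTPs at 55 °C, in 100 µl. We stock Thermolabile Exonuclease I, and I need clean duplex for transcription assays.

**Best answer:** People usually worry that the exonuclease will leave plasmid template behind, but you are amplifying an oligonucleotide.

Look instead at what will still be active during the cleanup. A reaction doesn't finish because you consider it finished. While its ingredients remain together, starting material keeps turning into other things. Metabolite profiling has a similar problem: the cofactor NADP probably degrades and interconverts during extraction and storage, so a pool that fell can appear to rise.

Your starting material is surplus primer, which a column doesn't reliably remove. At the 37 °C needed for digestion, primers can pair through short matches that wouldn't hold at 55 °C. Dpo4 still works there and can extend them into dimers, which a single-strand exonuclease leaves intact. The primer band could fade while your template gains a contaminant.

Don't count on digestion winning that race. Remove the polymerase and dNTPs first, by column-purifying immediately after bypass. Brief heating won't do, since Dpo4 is thermostable. Add ThermoPol buffer to 1X and 0.5 µl of exonuclease per 100 µl, then incubate for 4 minutes at 37 °C. Hold on ice until the block reaches 80 °C, heat for 1 minute, and purify again. Digest directly in the bypass reaction only if denaturing PAGE with SYBR Gold shows no primers in the PCR product.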